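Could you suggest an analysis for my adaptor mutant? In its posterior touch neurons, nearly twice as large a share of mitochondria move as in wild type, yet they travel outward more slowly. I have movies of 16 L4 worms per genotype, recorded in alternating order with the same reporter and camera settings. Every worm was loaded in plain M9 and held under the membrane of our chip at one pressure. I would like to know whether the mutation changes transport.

Go ahead with a direct comparison of the genotypes. More movers with slower anterograde travel is also the pattern that levamisole produces, and it would worry me if the mutants had been paralyzed while the controls were held mechanically. Your worms were all in plain M9 at the same pressure, so there is no drug effect to separate out and no need for extra mounting groups.

1. Code the filenames, then score the same stretch of axon for the same duration in every movie.
2. Apply one displacement threshold, set above the jitter of stationary mitochondria.
3. Divide moving mitochondria by total mitochondria in each worm, and calculate that worm's mean speed in each direction.
4. Compare genotypes with Welch's t-tests, using animals as the replicates and correcting for the number of measures tested.
5. Plot every animal and give each difference with its confidence interval.

If the differences hold, report that the mutant has a higher moving fraction and a lower anterograde speed under mechanical restraint. A rescue line would then help tie the phenotype to your gene.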